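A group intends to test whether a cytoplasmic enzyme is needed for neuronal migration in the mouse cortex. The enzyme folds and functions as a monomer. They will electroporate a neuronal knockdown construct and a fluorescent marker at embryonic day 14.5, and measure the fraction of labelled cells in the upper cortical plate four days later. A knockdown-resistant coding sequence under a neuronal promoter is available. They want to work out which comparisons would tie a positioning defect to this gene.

A knockdown construct can change cell position by two routes. It can deplete the intended enzyme, or it can disturb something else. Both routes yield the same kind of count, so knockdown alone cannot separate them. A resistant copy reverses the first while leaving the second in place, provided that expressing it restores the functional enzyme.

That condition needs care when the target belongs to an obligate complex. In embryonic cortical neurons, for example, an on-target ADAT3 defect survives re-expression of ADAT3 and is corrected only when ADAT2 is added too. The enzyme here is a monomer. Its coding sequence supplies the whole functional unit, and there is no partner subunit to provide. The ordinary rescue therefore follows directly.

1. Electroporate a non-targeting construct with empty vector. Call the mean upper-plate fraction across these embryos C.
2. Electroporate the knockdown with empty vector, and call that fraction K. The deficit is C − K.
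3. Electroporate the knockdown with the resistant copy, and call that fraction R. Try several doses, keeping total DNA constant.
4. Express the resistant copy without knockdown to check that excess enzyme does not itself shift the cells.
5. Confirm depletion and re-expression at the protein level. Score matched cortical regions at the planned prenatal endpoint, blind to group, with embryos from several litters as replicates.
6. Provided there is a clear deficit, calculate the recovered share as (R − K)/(C − K), with its uncertainty.

A value near one means that replacing the enzyme removes the defect. A value near zero calls for a check of dose and expression, followed by an independent knockdown, and an off-target effect is a reasonable concern if the replacement is properly expressed.

The group should proceed with the single resistant construct and attribute the defect to the gene if it restores control positioning.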